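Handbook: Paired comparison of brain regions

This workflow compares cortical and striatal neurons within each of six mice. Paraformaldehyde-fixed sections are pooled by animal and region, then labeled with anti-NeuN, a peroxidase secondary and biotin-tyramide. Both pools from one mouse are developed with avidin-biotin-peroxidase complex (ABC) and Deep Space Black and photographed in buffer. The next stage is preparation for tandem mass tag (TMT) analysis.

1. Keep the stained pair, because discarding it over presumed avidin blocking sacrifices a usable replicate.
2. Sonicate each pool in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat at 99 °C for an hour. This probably denatures avidin, freeing the biotin.
3. Equalize input, dilute to 2% SDS, enrich on streptavidin and digest. Assign separate TMT channels so each pool can be inspected.
4. Confirm that stained pools cluster with their regions, since supporting evidence is limited. If they shift consistently beyond replicate scatter, model staining or exclude them.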